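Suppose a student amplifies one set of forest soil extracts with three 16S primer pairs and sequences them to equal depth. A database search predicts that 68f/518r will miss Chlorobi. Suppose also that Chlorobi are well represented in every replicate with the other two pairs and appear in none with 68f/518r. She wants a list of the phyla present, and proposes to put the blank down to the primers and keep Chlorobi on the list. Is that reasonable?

Begin with how reads arise. A group starting with N copies and amplified by an overall factor A contributes N × A molecules. Its expected read count is therefore approximately

reads = depth × (N × A) / (sum of N × A over all groups).

Predicted coverage appears nowhere in this expression, as it only counts database sequences passing a cutoff. A poorly covered group can thus still take a generous share, as Bacteroidetes do relative to qPCR with 967f/1391r in forest soil at 53°C. When such a group yields reads and its proportion matters, qPCR on the same extracts is needed to check which way it is biased.

Here, however, the count is zero, which cannot be an excess. The other pairs show that N is above zero, the shared extracts make N the same for every pair, and depth is equal. What remains is low relative amplification with 68f/518r, just as predicted.

She needs no qPCR to settle this. She should record a real primer loss and keep Chlorobi on her list.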